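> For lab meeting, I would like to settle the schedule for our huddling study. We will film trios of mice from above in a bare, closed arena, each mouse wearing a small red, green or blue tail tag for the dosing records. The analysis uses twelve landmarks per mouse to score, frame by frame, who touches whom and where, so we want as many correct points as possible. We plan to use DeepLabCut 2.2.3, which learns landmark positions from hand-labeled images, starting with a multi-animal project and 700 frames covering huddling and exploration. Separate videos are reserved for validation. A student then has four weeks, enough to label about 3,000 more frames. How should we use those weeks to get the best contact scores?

The natural schedule is to spend all four weeks labeling difficult huddles, which works if missing points mostly reflect too few examples. Poor coverage seems an unlikely problem, since your 700 frames include both behaviors, and separate validation videos guard against flattering scores. But could the network find a point and the software still lose it?

From my knowledge of DeepLabCut, its multi-animal mode detects landmarks, assembles them into animals, and links those animals through time. The later steps can discard good detections when bodies overlap, exactly when you need them. More labels can improve assembly, but the student could also spend a month improving detections that never reach the output.

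Your setup may let you skip assembly. The arena always holds the same three mice, and the dosing tags make them distinguishable. A single-animal project could therefore treat the trio as one object with 36 landmarks, such as red nose and blue nose, and return an estimate for each in every frame.

Against that, the tags are small, far from the head and sometimes buried. The network might put the red nose on the blue mouse, which would corrupt a contact score. That risk stops me from recommending an outright switch, but trying it is cheap because the same coordinates can train both models.

So I would use the first week to assign the mice in the 700 frames by tag color, consulting neighboring video frames where necessary, and convert a copy to the 36-landmark format. Train that alongside the multi-animal model with identity learning enabled, while the student annotates huddles from some of the reserved videos. Compare final outputs on points correctly placed on the correct mouse, counting missing points as failures, and on the resulting contact scores.

I cannot confidently name the winner, but I am fairly sure the comparison is worth a week. Give the remaining three weeks to labeling the better model's failures in training footage, then report accuracy on the validation videos you have not touched.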